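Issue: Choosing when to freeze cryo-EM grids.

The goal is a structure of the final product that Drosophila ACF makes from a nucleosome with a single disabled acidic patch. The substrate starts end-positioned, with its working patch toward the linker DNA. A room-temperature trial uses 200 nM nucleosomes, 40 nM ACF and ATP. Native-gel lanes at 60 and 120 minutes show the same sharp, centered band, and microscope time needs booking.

Freezing now would probably capture an intermediate. When nucleosomes outnumber ACF, these particles center quickly but can need days to approach the far end.

First, extend the trial to 4, 17, 48 and 90 hours, beside a reaction with 500 nM ACF sampled from 15 seconds onward. Choose a freezing time only after late lanes several-fold apart in time agree and resemble the excess-enzyme product. The expected timing is only qualitatively established, so let those gels decide. If bands keep moving, do not label the structure as the final state.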